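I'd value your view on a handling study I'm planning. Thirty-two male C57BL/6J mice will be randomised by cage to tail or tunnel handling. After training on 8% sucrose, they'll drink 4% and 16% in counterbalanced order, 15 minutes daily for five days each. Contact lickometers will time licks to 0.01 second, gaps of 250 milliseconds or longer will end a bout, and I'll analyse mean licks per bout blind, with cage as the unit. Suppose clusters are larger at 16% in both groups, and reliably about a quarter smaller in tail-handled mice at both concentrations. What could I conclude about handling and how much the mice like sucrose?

We can trace the signal from a taste on the tongue to a run of licks, then to timestamps, and finally to bouts. Sucrose that drips away never enters our measure. Sucrose that is swallowed produces satiety, but short, counterbalanced sessions limit its influence. Dividing licks by bouts leaves behind how often the mouse approaches the spout, so we mainly retain how long it keeps drinking once it has tasted, which is an established index of palatability.

At the contact step, a lick could go unrecorded, and at the cutoff that gap could turn one bout into two. Mice lick roughly every 100–130 milliseconds, so our 10-millisecond resolution is ample and ordinary intervals sit well below 250 milliseconds. A single missed lick does land near the boundary, however. To shrink an illustrative mean of 20 licks to 15, tail-handled mice would need a third more bouts for the same licks, or about one extra false break per 60 licks. Misses shared by both groups wouldn't do that. We would need a consistent handling-specific change in rhythm or tongue contact at both concentrations, which is less likely than mice simply stopping sooner on the same equipment. We can confirm this from the existing timestamps by comparing interval distributions and rescoring at 500 and 1,000 milliseconds, and I would expect the difference to survive.

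In the final averages, both groups have larger clusters at 16%, so the measure is responding to palatability as it should. Randomisation lets us attribute the group difference to handling.

We can therefore conclude that tail handling lowers the hedonic response to sucrose relative to tunnel handling, with clusters about a quarter smaller at both concentrations. Tail-handled mice still like the stronger solution more, but appear to like each less. That is consistent with an anhedonia-like state, although it doesn't establish depression or mean exactly a quarter less pleasure.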